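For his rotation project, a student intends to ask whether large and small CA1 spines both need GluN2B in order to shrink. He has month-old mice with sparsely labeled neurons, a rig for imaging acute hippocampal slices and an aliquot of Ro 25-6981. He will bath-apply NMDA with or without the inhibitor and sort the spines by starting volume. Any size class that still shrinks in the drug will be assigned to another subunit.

Use 2 µM conantokin-G in place of Ro 25-6981, adding it 40 minutes ahead of recording and leaving it in until the last image. Run vehicle slices on the same schedule. In both groups, acquire a baseline, deliver 20 µM NMDA for 3 minutes and measure the identified spines for another hour. Averaged over all spines, a loss of about 15% should drop to a few percent with this competitive GluN2B antagonist.

As written, the plan would credit another subunit with GluN2B's work. NMDA-induced shrinkage in acute slices from juvenile mice depends on GluN2B, but Ro 25-6981 fails to stop it even at a concentration that halves synaptic NMDA receptor current. Checking the aliquot by electrophysiology would not rescue the design, since the spines respond to agonist binding and signaling by the subunit's tail without needing ions to flow.

Conantokin-G also inhibits mixed GluN2A/GluN2B receptors, so it will not tell him which GluN2B-containing assembly is involved. His question does not require that detail. He should order it now and make his size comparison on those slices.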